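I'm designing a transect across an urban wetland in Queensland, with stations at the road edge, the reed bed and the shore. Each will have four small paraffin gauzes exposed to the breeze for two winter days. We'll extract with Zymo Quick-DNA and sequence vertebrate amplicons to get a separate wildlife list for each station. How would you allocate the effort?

Put it first into the collector and kit, because every station's list depends on them. Your paraffin workflow recovers about half as many taxa as larger, ring-mounted dry cotton processed with DNeasy Blood & Tissue. The coating hasn't been shown to be responsible, as area and mounting differ too. Keeping Zymo would all but cancel the benefit of switching gauze. Hang 7.5 × 7.5 cm cotton on steel rings, ideally more than twelve per station, extract with Blood & Tissue, and run both Mamm02 and V12S-U throughout.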